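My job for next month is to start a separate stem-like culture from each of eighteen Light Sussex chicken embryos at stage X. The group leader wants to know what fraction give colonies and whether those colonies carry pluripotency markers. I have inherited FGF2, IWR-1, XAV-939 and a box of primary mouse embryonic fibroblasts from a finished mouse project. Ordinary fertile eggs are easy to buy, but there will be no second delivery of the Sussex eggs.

Habit says to thaw the inherited fibroblasts, but that could cost me roughly nine embryos in ten through differentiation. Using both inhibitors will not make up for it. I need the STO mouse line, which lets most chicken embryos form colonies in this medium, for reasons still unknown.

I will grow STO in DMEM with 10% fetal bovine serum, give it two hours in 10 µg/mL mitomycin C, wash it and freeze aliquots. These go into 24-well plates coated with 0.1% gelatin one day before dissection.

Each area pellucida gets gentle pipetting and its own well, containing IWR-1, XAV-939 and 4 ng/mL FGF2. Higher, mammalian-style FGF2 doses make passaging worse. I will feed daily and, on day two or three, use Accutase for five to seven minutes to move colonies onto fresh STO in 12-well plates.

My answer will be the colony-forming embryos divided by those seeded, backed by SSEA-1 staining and POUV, SOX2 and NANOG expression against fresh blastoderm. I expect only a few passages. Support for this recipe is narrow, so bought eggs will test my feeder batch and inhibitor doses first.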